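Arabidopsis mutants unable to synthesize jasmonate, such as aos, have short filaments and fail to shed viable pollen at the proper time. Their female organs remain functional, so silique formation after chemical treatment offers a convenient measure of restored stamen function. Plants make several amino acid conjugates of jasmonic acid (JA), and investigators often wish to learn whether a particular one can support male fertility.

The essential requirement is to show that the assay detects a conjugate already known to be active. Ordinary spraying generally fails this requirement. Methyl jasmonate (MeJA) rescues reliably and JA poorly, while the active hormone JA-Ile yields almost no siliques. Conjugates are polar and nonvolatile, and may not reach anthers during their responsive period inside the closed bud. Analysis of whole flowers offers no assurance, as treated flowers can contain roughly wild-type JA-Ile levels without becoming fertile.

1. Run a pilot with at least six plants per treatment. Spray daily for two weeks with vehicle (0.1% Tween-20), 440 µM MeJA or 500 µM JA-Ile. Keep MeJA plants in separate housing.
2. If MeJA fails, correct the experimental conditions. If JA-Ile fails, as expected, change the route or readout. Dipping or doubling the dose is unlikely to suffice. Application within buds and COI1–JAZ binding with several JAZ proteins are reasonable but unvalidated alternatives.
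3. When JA-Ile rescues reproducibly, administer the candidate in the same way, retaining all three controls.
4. Include aos gh3.10 jar1, which makes no detectable JA-Ile from released JA. Verify this by LC-MS, defining background with extraction blanks and untreated aos.
5. Report the number of responding plants and siliques per plant. Disregard isolated siliques that do not recur.

Failure of both conjugates is inconclusive. Failure of the candidate alone indicates lower activity or poorer delivery. Rescue restricted to aos suggests conversion to JA-Ile. Rescue of the triple mutant is probably independent of JA-Ile, although another metabolite may be responsible, and MeJA itself can rescue that mutant weakly.

These expectations rest on limited evidence, and the delivery barrier is inferred. The pilot will reveal whether a different formulation does better. The caution applies to floral rescue, since applied JA-Ile is effective in other tissues.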